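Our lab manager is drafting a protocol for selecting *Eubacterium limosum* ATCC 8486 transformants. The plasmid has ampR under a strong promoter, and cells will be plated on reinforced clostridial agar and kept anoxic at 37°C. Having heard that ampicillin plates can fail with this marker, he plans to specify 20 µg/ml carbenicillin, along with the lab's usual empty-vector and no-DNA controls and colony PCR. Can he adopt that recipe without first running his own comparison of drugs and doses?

Yes. Carbenicillin is the drug to use with ampR on these plates. Ampicillin agar can stop marked cells along with unmarked ones, while carbenicillin at about 15–25 µg/ml lets the marked cells grow selectively. His strain, promoter strength, medium and incubation are the ones to which that range applies, and 20 µg/ml sits in the middle of it.

His routine controls will confirm the dose as he goes. With matched, diluted inocula, the marked cells should form colonies and the empty-vector cells should not. The no-DNA plate should stay clear, and PCR should find the plasmid in the colonies he picks.

The protocol should stress accurate dosing, because the whole range spans less than a factor of two. Anyone who reaches for the familiar 50–100 µg/ml will overshoot it. It should also call for a new titration, with steps of about 5 µg/ml around the working dose, whenever the strain, promoter or medium changes.

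With those two sentences added, he should issue the protocol and pour the plates at 20 µg/ml.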